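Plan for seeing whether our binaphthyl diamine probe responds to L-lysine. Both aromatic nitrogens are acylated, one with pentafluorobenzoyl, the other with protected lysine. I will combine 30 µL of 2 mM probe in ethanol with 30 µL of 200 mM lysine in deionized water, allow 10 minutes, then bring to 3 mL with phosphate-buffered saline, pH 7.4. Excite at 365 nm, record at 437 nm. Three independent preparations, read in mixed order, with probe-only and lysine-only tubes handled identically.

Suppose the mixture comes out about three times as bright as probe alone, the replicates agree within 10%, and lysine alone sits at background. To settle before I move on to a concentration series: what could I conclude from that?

The obvious reading is that lysine turns the probe's fluorescence on. A threefold rise is far beyond 10% scatter, the lysine-only tube rules out emission from the amino acid or its impurities, and mixed reading order guards against drift. The final tubes hold 20 µM probe and 1% ethanol, with or without 2 mM lysine.

Could the buffer be producing the difference, by changing protonation or breaking down whatever forms in the first 10 minutes? Every tube gets the same PBS, so its nominal pH cannot by itself make one brighter. It could change how much product survives or how strongly it emits, but that would set the size of a response that still needs lysine. Decomposition back to probe would shrink the difference.

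For pH to mimic a response, lysine would have to shift it, and the probe would have to be sensitive over that range. Some shift is possible. Lysine hydrochloride would do almost nothing, while 2 mM free base in ordinary 10 mM phosphate could take the pH to roughly 8 or a little above. However, both aromatic nitrogens are amides and the attached lysine is protected, so the probe has no group that should titrate appreciably between 7.4 and there. A free amine next to the fluorophore would have been a reason to worry, but this structure offers no plausible way for that shift to triple the emission.

The straightforward reading holds. I could conclude that, with this premixing and dilution procedure, the probe responds to a 100-fold excess of L-lysine with about a threefold increase at 437 nm. Mechanism, selectivity and detection limit are separate questions. I can go on to the concentration series, keeping the 10-minute incubation, buffer and delay before reading the same.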